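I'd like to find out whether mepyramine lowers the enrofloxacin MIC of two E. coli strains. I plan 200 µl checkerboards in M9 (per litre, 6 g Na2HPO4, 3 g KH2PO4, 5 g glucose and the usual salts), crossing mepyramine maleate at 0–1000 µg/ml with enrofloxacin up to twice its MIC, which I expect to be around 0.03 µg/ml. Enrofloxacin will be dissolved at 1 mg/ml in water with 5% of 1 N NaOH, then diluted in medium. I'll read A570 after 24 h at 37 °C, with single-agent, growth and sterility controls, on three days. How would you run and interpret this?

Enrofloxacin activity depends on pH, so it is worth checking whether either addition could shift it. Your M9 contains about 64 mM phosphate. The top mepyramine maleate concentration is about 2.5 mM, and even one proton released per molecule would lower the pH by only roughly 0.1 unit. The enrofloxacin stock contains 50 mM NaOH, but reaching 0.06 µg/ml dilutes it about 17,000-fold, leaving 3 µM. Neither shift should move the MIC by a twofold step, so the medium is fine as planned.

Run twofold dilutions of both drugs, with enrofloxacin from about 0.001 to 0.06 µg/ml, and inoculate at about 5 × 10⁵ CFU/ml. Subtract the sterile blank and define the MIC consistently, for example as the lowest concentration giving at least 90% less A570 than the growth control.

For each strain and day, find the enrofloxacin MIC at every mepyramine concentration. Calculate the fractional inhibitory concentration index by dividing each drug's inhibitory concentration in combination by its MIC alone and adding the two fractions. Values of 0.5 or less indicate synergy, and values above 4 indicate antagonism. If mepyramine alone never inhibits, report its MIC as above 1000 µg/ml and the index as an upper bound.

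A single twofold change is within ordinary assay variation. A reproducible fall of fourfold or more, at mepyramine concentrations that allow growth alone, means that mepyramine potentiates enrofloxacin in that strain.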